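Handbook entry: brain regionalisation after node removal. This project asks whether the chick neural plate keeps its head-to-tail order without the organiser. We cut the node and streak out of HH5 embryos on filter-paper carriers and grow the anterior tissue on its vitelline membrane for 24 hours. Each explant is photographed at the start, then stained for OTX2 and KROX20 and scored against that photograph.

1. Clear yolk and saline, then push the cut edges together with an eyelash knife. Left apart and loosely confined, the halves collide and protrude backwards into the gap, often placing OTX2 behind KROX20 through movement alone.
2. Burn small membrane spots closely around the whole explant with a soldering iron at about 250°C. Distant or partial barriers let the tissue spread.
3. Confirm contact before incubating, so that the midline can heal.

Always combine closure and confinement. Support comes from examples only, so pilot the burn distance and check healing.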